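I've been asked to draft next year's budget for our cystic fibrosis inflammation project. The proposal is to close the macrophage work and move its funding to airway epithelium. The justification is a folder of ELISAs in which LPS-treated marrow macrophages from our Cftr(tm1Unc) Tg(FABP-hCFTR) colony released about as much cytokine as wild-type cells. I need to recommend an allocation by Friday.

I'll recommend funding a repeat with transgene-free Cftr-null donors and wild-type littermates before closing anything. Our strain's human CFTR rescue transgene is expressed in macrophages despite its intestinal promoter, so those ELISAs probably compared two CFTR-expressing groups. They cannot show that CFTR is dispensable, however many mice we add. I'll also budget for checking the differentiated cells by RT-PCR covering mouse and human CFTR, plus a blot recognizing both proteins. Whether the transgene actually restores function is unproven, so the final allocation should wait for responses from verified deficient cells.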